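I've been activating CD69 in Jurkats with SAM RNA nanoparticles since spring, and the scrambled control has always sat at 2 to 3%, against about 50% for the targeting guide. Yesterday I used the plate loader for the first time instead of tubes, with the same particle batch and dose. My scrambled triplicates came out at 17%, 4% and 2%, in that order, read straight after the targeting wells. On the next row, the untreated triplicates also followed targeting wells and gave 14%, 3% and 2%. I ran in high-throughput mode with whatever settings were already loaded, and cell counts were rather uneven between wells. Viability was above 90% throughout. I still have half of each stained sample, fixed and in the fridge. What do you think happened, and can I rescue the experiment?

This looks like carryover in the plate loader, and your fixed samples should rescue the experiment. Both control sets start high straight after targeting wells and fall to your usual 2% by the third well. The untreated cells never saw particles, so the scrambled guide isn't the explanation. High-throughput settings often rinse very little, and poor mixing could explain the uneven counts while making carried-over cells a larger share of sparse wells.

Rerun the saved halves in tubes today or tomorrow, especially if you used tandem dyes, which deteriorate after fixation. Resuspend well and read untreated first, then scrambled, then targeting, with a rinse between groups. I'd expect all the controls to return to 2 to 3%. Use the rerun for the whole dataset, since the targeting values could be affected too. If the same two samples remain high, cells were probably transferred during plating or staining, and I'd repeat the experiment with fresh tips and separated groups.

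You can also plot CD69 against time in yesterday's files. Positives bunched at the start of those wells would support carryover.

For the next plate, use standard mode, three or so mixes and a larger wash volume, with controls first and two buffer wells between groups. Reading a buffer well straight after a targeting well will show whether the wash is sufficient.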